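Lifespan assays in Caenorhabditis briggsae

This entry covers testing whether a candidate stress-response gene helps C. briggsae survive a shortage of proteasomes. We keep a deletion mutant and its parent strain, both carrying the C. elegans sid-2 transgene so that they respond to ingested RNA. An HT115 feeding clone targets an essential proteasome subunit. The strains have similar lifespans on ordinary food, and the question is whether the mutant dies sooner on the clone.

The usual feeding recipe uses 1 mM IPTG to silence the target as fully as possible, which can kill both strains equally fast. A protective pathway can probably compensate for a partial shortage of an essential protein but not a severe one, so the parent loses its advantage. Calibrate the knockdown first.

1. Grow the clone and empty vector overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline to maintain selection. Subculture with ampicillin alone, since tetracycline can weaken feeding RNAi.
2. Induce pilot cultures at 0.1, 0.25 and 1 mM IPTG. Fix bacterial density and induction time, conventionally 2–4 hours, so that only dose varies.
3. Initially match plate IPTG to each culture, because 1 mM plates could restore strong silencing. Plate doses need checking too.
4. Start feeding at late L4 or adulthood to avoid larval arrest.
5. **Choose a dose that shortens the parent's mean lifespan by roughly 15–20%.** This matters most, because it leaves room for the mutant to do worse. Losses near 40% can conceal sensitivity. Recalibrate for every clone, as potency varies.
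6. Run both strains on RNAi and identically induced empty vector, ideally at two doses, so that each has its own baseline.
7. Compare the treated strains by log-rank test. To allow for baseline differences, also compare fractional losses: 1 − (mean lifespan on RNAi / mean lifespan on empty vector).
8. Confirm similar knockdown by qRT-PCR, since unequal silencing can mimic unequal tolerance.
9. If both strains die early and together, reduce induction before dismissing the gene. If neither responds, increase it.

These doses and targets rest on limited evidence from C. elegans, so let your pilot decide what suits this species. Keep full induction for work that aims to eliminate the target's function.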